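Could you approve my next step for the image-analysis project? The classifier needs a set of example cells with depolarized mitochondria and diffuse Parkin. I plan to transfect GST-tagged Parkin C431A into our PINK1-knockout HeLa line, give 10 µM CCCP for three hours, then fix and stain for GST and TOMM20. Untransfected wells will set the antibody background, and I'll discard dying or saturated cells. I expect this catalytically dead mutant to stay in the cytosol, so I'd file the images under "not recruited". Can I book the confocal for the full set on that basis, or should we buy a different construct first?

I would start with whether a catalytically dead Parkin could still reach mitochondria. Losing cysteine 431 prevents the ubiquitin transfer that amplifies recruitment, but leaves phospho-ubiquitin binding available. GST also dimerises, and a bulky N-terminal tag can loosen Parkin's autoinhibition. In cells with PINK1, I would therefore hesitate to assume that this particular fusion stays diffuse.

Your cells lack PINK1, though, and that removes the upstream signal. CCCP should still collapse the membrane potential, but there will be essentially no phospho-ubiquitin on the mitochondria and no activating phosphorylation of Parkin. Neither tighter binding through dimerisation nor a more open conformation should matter without that docking signal. HeLa cells also have little or no endogenous Parkin to assist the mutant.

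Could the images mislead for another reason? Overexpressed fusion protein can aggregate, but mostly in the brightest cells, which your saturation filter should largely remove. Untransfected wells cover nonspecific GST staining. TOMM20 does not measure potential, but 10 µM CCCP for three hours is a standard depolarising treatment in HeLa, and it acts independently of PINK1. TOMM20 should also remain a good outline because Parkin-driven degradation will be absent. The mitochondria will probably fragment, which is appropriate for the class you want.

I am confident that you should get depolarised mitochondria with diffuse Parkin, and that "not recruited" is the right label. Book the confocal and go ahead as planned, with no need to buy another construct.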